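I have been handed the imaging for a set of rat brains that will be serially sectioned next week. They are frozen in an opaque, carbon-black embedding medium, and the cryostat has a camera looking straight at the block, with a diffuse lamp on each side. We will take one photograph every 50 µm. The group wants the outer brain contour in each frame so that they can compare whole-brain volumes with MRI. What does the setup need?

My first question is whether I could mistake buried brain for exposed brain. That happens in translucent paraffin, where I would use polarized imaging with the lamp a few degrees off Brewster's angle. These brains sit in opaque black medium, however, which hides tissue that the knife has yet to reach beyond the current outline.

I will keep the camera face-on. I need to fix focus, exposure and white balance, photograph a scale in the cutting plane, and brush away frost. Then I can trace the outlines and multiply their summed area by 50 µm.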